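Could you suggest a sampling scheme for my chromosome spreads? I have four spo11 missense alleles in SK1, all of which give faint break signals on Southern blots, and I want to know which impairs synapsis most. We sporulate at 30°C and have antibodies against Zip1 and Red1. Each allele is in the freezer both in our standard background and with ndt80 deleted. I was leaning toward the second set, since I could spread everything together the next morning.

The amount of synaptonemal complex (SC) in a low-break mutant depends on how long its cells have spent in prophase. Given a long ndt80 arrest, some alleles go from occasional short stretches to SC in most nuclei, probably because weak Spo11 keeps cutting. Others gain almost nothing. Spreading them all after the same wait can thus scramble their order, even while the wild-type control looks fine.

Use your standard set, as follows.

1. Make isogenic homozygous diploids for the four alleles and wild type, with NDT80 intact and no other prophase block. This choice matters most.
2. Keep every flask at 30°C, since many spo11 alleles weaken in the cold.
3. Run a pilot with hourly samples from 3 to 7 hours, extending it if necessary. Harvest each strain when its Red1-positive nuclei and SC peak.
4. Stain with both antibodies and choose nuclei in the Red1 channel. Red1 builds up during prophase and is gone by the first division, so it supplies the stage matching you wanted. Score at least 100 per sample, scanning extra slides if they are sparse.
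5. Call zero or one Zip1 line no SC, because a polycomplex can resemble a line. Call two or more lines partial, and lines throughout the nucleus full.
6. Calculate (partial + full) / Red1-positive nuclei and full / (partial + full).
7. Verify that adjacent time points give the same order, and that SC roughly follows crossing over in unarrested cells at 30°C. Your Southern setup suits a physical crossover assay. Relying on fully viable tetrads can roughly double the estimate for a severe allele.

The evidence for this distortion comes from long, cold arrest in a slow background, so its size in SK1 is uncertain. You can find out by running your deletion set beside the standard set as a separate experiment.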